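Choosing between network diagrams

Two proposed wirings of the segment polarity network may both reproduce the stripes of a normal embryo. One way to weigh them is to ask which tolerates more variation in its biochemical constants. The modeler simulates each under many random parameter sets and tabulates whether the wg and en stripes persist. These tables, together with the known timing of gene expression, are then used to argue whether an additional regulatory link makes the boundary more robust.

Such a ranking depends on how the runs begin. The embryo already expresses ci and ptc when en appears. A simulation that starts them at zero creates an artificial race between activation of en by WG and accumulation of its repressor CN. A link that merely helps CN win this race can then look like a source of robustness. The race can depress success severalfold, and it need not affect both wirings equally.

Before comparing, compute a background for every parameter set under each wiring. In a single cell with EN and HH fixed at zero, solve

d(ci)/dt = d(CI)/dt = d(CN)/dt = d(ptc)/dt = d(PTC)/dt = 0.

Use a root finder with several guesses, as time integration may oscillate. Give these concentrations to all cells outside the en stripe, and keep them at zero within it. Seed wg and WG at 1 in one cell per repeat, with en and EN at 1 just posterior. Other species begin at zero.

This background is an approximation, and its effect varies with equations and sampling ranges. Score each wiring from both starts on the same draws. If the ranking changes, it cannot be credited to pattern maintenance alone.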